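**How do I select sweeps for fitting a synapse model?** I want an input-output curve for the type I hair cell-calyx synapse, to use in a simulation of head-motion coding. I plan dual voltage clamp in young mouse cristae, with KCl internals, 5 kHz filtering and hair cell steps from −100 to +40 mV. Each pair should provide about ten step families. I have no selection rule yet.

**Best answer:** An input-output curve assumes that the input passes through the thing being modelled. Yours has a possible shortcut, since the driving electrode lies next to the output cell and contains an ion that excites it. A shortcut controlled by the same command can give a beautifully orderly curve, so choosing the cleanest outputs is no protection.

When the hair cell seal fails, positive steps can pass several nanoamperes through the pipette, probably expelling K+ onto the calyx. The result is a graded inward current with fast and slow parts. Your model would happily assign these to resistive coupling and cleft accumulation, although no intact hair cell contributed.

Select on the presynaptic channel first, family by family, with leak subtraction off. Add ±10 mV steps around −100 mV and require membrane capacity transients. Plot current against offset-corrected voltage and require nonlinear activation, with tails in the traces. Go by shape, because a healthy cell can reach 80 nS and a failed electrode gives about 100 nS.

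Use the calyx as a second opinion. Real responses from your holding potential build gradually and drop abruptly, whereas false ones jump equally at both ends. Step the calyx by +10 mV too, since a slow time constant within about 10% of the evoked one supports the artifact. Fit only families in which the hair cell is shown to be intact.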